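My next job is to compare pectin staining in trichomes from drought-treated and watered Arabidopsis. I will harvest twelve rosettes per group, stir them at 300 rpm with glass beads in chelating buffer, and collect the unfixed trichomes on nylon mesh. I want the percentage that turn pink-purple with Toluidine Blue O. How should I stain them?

Nothing in this preparation is meant to open the cells, and whatever a reagent cannot reach goes uncounted. Protein clumped on beads gives fewer identifications after a cool digestion than a hot one, possibly because the enzyme cannot get into the clumps.

My dye could be similarly shut out, making both groups look poor in pectin. Five minutes suits vortexed trichomes, but stirred ones are mostly still pale then, probably because they are less damaged. They do colour within about an hour.

So I will combine 20 µL of rinsed suspension with 20 µL of 0.02% dye and allow 60 minutes in darkness at room temperature. Every trichome goes into the denominator, and if many remain faint I will stain longer before comparing groups.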